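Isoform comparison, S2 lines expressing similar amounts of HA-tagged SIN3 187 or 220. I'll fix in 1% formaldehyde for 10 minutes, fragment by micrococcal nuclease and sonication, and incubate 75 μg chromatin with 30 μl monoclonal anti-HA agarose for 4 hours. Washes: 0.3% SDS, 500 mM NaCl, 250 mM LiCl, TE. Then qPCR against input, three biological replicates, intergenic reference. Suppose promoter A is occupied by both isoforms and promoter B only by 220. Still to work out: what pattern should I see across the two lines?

Promoter A should be enriched over the intergenic reference in both lines. Promoter B should be enriched in the 220 line and sit near intergenic background in the 187 line.

The beads recognize HA, so each pull-down reports only that line's tagged isoform. Any endogenous 220 at B in the 187 line is untagged and won't be captured directly. The shared tag, similar expression and equal chromatin make the lines comparable, although the two signals at A need not be equal.

Could the fairly stringent washes strip 187 from B and mimic specificity? That would require selective loss of one isoform at one locus. Formaldehyde holds the complexes on DNA covalently, and the antibody grips the same epitope in both lines, so any loss from the beads should lower recovery generally. Enrichment at A in the 187 line will also show that this isoform survives the procedure.

I'll calculate percent input for each replicate, divide by the intergenic value, and expect ratios clearly above 1 everywhere except 187 at B.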